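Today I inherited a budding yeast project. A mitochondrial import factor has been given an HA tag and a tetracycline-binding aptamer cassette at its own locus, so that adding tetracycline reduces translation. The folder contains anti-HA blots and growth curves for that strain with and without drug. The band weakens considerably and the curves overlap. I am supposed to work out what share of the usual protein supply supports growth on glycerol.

The usual supply means what unedited yeast make, and nothing in this folder measures that. The cassette changes the transcript and the tag changes the protein, so either could move abundance without any drug. Were the strain to start at twice normal, halving its protein would merely restore the ordinary level. I cannot predict whether there is a shift here, or which way it goes.

My priority is therefore to thaw the parent and find an assay that sees both strains. HA is no use for that. I will ask for an antibody to the factor itself, or book targeted mass spectrometry on a shared peptide. RT-qPCR would be a poor substitute, since this switch acts on translation.

I will grow the parent and independent edited isolates in glycerol, each with and without tetracycline, on at least three occasions. I will collect them at matching growth phase, as their doubling times may differ.

From loading-normalised values I need three numbers, all with confidence intervals. B is the drug-free edited strain divided by the drug-free parent. Next, r is the edited strain with drug divided by the same strain without. Their product, W, is the share of the usual supply, and 100 × (1 − W) is the percentage truly removed.

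Before trusting W, I must see that tetracycline leaves the parent's protein level and growth alone, especially as it can affect mitochondria. The old HA blots should also give about the same r as the new assay. Then I will follow all four cultures through several doublings to catch delayed effects.

If B is about one, the existing analysis holds. If B is large and the drug eases a growth defect, I will suspect excess protein. If W is about one, the overlapping curves tell me little, and I need a tighter switch or conditional deletion. Healthy growth at low W would still leave open that the remainder is essential.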